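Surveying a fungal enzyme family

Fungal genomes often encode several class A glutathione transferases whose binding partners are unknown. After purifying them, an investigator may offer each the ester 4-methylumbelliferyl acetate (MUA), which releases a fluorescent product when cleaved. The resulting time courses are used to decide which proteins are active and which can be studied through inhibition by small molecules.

Despite their name, these enzymes can cleave MUA slowly in the absence of glutathione (GSH). Supplying GSH accelerates certain isoforms, sometimes a hundredfold or more, yet renders others undetectable. A screen that demands GSH dependence therefore undercounts useful proteins.

Assay each protein twice, once without GSH and once with 5 mM, using 2 µM enzyme and 200 µM MUA in 30 mM Tris-HCl, pH 8.0. Follow emission at 460 nm for an hour with excitation at 355 nm. Because GSH also cleaves MUA, each assay requires its own enzyme-free blank. An initial slope clearly above the corresponding blank in either assay indicates activity, and a mock purification guards against contaminating esterase.

To study binding, omit GSH, vary both MUA and ligand, and compare inhibition models. A competitive ligand at concentration I multiplies Km by (1 + I/Ki), whereas a noncompetitive ligand divides Vmax by that factor.

Suppression probably reflects overlapping MUA and GSH sites, although the support is kinetic and covers few fungi. Other classes or esters may require GSH, so test both conditions whenever either changes.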